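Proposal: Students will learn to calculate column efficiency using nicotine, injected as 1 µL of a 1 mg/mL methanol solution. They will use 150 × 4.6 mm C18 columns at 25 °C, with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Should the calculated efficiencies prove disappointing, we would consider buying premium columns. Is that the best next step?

Review: Before spending anything, note that a sparingly supplied additive does the retaining, while the sample is in another solvent altogether. This combination can spoil peaks at injection sizes that textbooks would pass, though why is uncertain.

With your 5 mM hexafluorophosphate, 1 µL of methanolic nicotine can give malformed peaks that change between runs, although it occupies under 0.1% of the void volume. Students would obtain poor, scattered plate counts, and you would replace sound columns.

First compare six injections in methanol with six in mobile phase at equal load. Improvement in the second set would implicate the solvent. For the class, supply nicotine in mobile phase and use 20 mM salt in the aqueous component, warming the column if runs become too slow. If the original solutions must be kept, have students inject 0.5 µL.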